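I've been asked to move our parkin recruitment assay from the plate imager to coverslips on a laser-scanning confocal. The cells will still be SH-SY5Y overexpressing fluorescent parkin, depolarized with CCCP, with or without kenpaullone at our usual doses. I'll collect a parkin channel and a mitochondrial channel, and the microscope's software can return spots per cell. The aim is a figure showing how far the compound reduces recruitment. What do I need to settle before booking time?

The main thing to settle is what I measure. In these cells, mean puncta per cell can miss partial inhibition by kenpaullone that intensity and area both pick up. Most likely the one or two big clusters in a cell get smaller and fainter while still being counted, though the count could also just be noisier. My CCCP control won't warn me, since all three measures respond to depolarization.

For each cell, then, I'll segment the puncta and divide their mean fluorescence by the mean of that cell's remaining cytoplasm. I'll also add up their areas. I must set the software's upper size limit high enough to keep the big clusters.

A cell with no puncta gets an area of zero and no ratio, so each condition needs the percentage of such cells beside it. I'll look through the mitochondrial images too, as a change in clustering might move both numbers without any change in recruitment.

I can save the spot counts, but the figure will show relative intensity and total punctum area.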